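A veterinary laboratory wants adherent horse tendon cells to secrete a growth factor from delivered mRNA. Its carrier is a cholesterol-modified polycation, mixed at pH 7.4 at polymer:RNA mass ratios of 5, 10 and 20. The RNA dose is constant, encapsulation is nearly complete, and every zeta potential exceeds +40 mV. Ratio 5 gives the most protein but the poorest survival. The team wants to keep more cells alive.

**1. What would most people try first, and why might it fail?**

They would cut the polymer further, since polycations are toxic. But lipid-modified carriers can need more polymer to stay dispersed than to bind RNA. Ratio 5 may already form aggregates that settle onto cells, raising both output and damage. Less polymer could worsen the clumping.

**2. Which measurements would test that explanation?**

Measure diameter at each ratio after the actual complexation time, ideally in medium too. High charge and encapsulation cannot substitute for this. If ratio 5 is micron-sized, prepare it again near pH 5.4, which protonates more amines, keeping polymer and RNA amounts identical. Include buffer-only and polymer-only controls. Smaller particles with better survival implicate aggregation, though pH may change other properties as well.

**3. How should the team choose its recipe?**

It should compare growth factor output among dispersed, well-tolerated preparations, trying higher ratios first because acidic mixing can weaken delivery. Evidence from other carriers and cells is thin, so the team must find its own threshold. If every preparation proves dispersed, it should look for another cause.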